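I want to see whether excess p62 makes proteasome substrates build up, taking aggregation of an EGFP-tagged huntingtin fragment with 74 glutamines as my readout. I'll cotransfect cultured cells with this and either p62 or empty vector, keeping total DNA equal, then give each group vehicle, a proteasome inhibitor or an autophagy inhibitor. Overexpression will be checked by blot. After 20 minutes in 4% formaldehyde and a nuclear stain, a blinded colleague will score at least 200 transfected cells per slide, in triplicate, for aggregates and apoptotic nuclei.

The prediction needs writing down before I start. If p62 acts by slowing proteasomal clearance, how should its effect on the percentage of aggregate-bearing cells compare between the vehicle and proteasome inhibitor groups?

If p62 and the inhibitor restrict the same clearance route, blocking that route leaves little for p62 to slow. Autophagy inhibition removes a different route, so p62 should still have an effect there.

The main risk is a ceiling, because a percentage can stop rising simply when nearly all susceptible cells contain aggregates. Q74 usually aggregates in only a fraction of cells over a short transfection, so there should be room, especially if another group scores higher than the proteasome inhibitor alone. Selective loss of dying, aggregate-bearing cells could also flatten the difference. That would require substantial detachment, which a short exposure should avoid and your apoptosis scores and cell density should help reveal.

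Write down that p62 will raise the percentage of aggregate-bearing cells over empty vector with vehicle, but will add much less, or nothing, with the proteasome inhibitor, which should itself raise the empty-vector baseline. Partial inhibition could leave a small residual effect. The p62 increase should persist with the autophagy inhibitor. An undiminished increase under effective proteasome blockade would point to another mechanism, such as p62 directly promoting aggregation.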